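Fifty millimolar phosphate is enough to make the antibiotic-destroying enzyme KPC-2 look several times less efficient than it is. The buffer competes weakly with the substrate, and there is an enormous amount of it. Yet your curves fit beautifully, every time you repeat them.

Or take the columns that capture sugar-modified proteins. Load an acidic protein in the traditional high salt, and unmodified molecules can be caught as well, possibly because the salt masks their charge. You overestimate the modification. In both cases, something abundant in the solution has joined the experiment, and replication won't average it away.

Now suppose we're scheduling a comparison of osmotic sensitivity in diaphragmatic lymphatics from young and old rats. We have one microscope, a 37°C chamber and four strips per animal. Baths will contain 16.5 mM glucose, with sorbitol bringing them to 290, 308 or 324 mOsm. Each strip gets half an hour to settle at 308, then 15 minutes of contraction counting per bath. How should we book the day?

Before booking anything, find our phosphate. It's the sorbitol, and worse, its dose climbs with the very thing we're testing. With osmolarity held still, 16.5 mM takes about a fifth off the frequency in this tissue, and 33 mM nearly half, perhaps through its metabolism. We would probably overstate osmotic sensitivity, and an age difference might really concern the handling of sorbitol.

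We can't dilute it, as we would a buffer, because we need the osmoles. So substitute mannitol at 1, 16.5 and 33 mM. That changes the timetable, because mannitol is trustworthy for only about 20 minutes, and our settling period alone would exhaust that. Book a pilot first, in both ages, to compare working glucose with about 5 mM, since high glucose can also slow lymphatics, and to validate the mannitol control. Then give each strip its own slot: settling in non-suppressive glucose-only saline, 5 minutes of mannitol baseline, and 15 minutes in just one test bath. Make the fourth strip a time-matched mannitol control.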